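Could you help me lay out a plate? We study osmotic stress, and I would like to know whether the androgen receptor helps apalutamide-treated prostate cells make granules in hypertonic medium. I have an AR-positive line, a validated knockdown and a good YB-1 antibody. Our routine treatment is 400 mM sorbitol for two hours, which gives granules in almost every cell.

AR antagonists let cells assemble granules under otherwise insufficient stress, and AR knockdown only slows that response. Your strong, long treatment would probably mask it. With arsenite, about 20 µM is suitable, while exceeding 100 µM erases the difference.

You will have to establish the sorbitol equivalent yourself. Pretreat control-siRNA cells with apalutamide or vehicle for 24 hours, then dilute sorbitol to the lowest concentration giving clear granules with drug, while either treatment alone gives background. Compare knockdown and control there at 30, 60 and 75 minutes, shifting times to match control assembly. Look for an early shortfall followed by recovery.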